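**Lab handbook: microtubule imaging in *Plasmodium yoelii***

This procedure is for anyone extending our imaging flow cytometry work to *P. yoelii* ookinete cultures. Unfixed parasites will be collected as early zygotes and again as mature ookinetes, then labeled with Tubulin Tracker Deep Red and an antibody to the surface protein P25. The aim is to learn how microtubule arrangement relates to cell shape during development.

1. **Divide the first mature culture in two, and include early zygotes as a positive control.** In cultured 24-hour *P. berghei* ookinetes, the membrane restricts this dye, making microtubules look absent. Lysophosphatidylcholine (LysoPC) partly restores labeling. Laboratories differ in their results, and ours is a different species, so this comparison determines our routine.

2. **Make enriched PBS.** Supplement PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Using it for both halves keeps them comparable.

3. **Pass the ookinetes through a 26-gauge needle.** Clumped cells cannot be scored individually.

4. **Treat one half with 250 µg/mL L-α-lysophosphatidylcholine in enriched PBS for 2 minutes, then wash in enriched PBS.** This step is intended to let dye in. Give the other half buffer alone. Do not assume that treated parasites remain alive or motile.

5. **Stain for 45 minutes at room temperature.** Use Tubulin Tracker at 1:2000 in enriched PBS, with a Cy3-conjugated anti-P25 antibody that recognizes this species.

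6. **Resuspend in calcium- and magnesium-free Dulbecco's PBS and filter through 40 µm mesh.** Remaining aggregates could block the instrument.

7. **Gate on P25, then classify by shape, retaining round cells.** A tubulin gate would hide the parasites that failed to take up dye.

8. **Record the labeled fraction and compare patterns between stages.** Brightness depends partly on access, so verify apparent microtubule loss by fixed-cell immunofluorescence or electron microscopy.

9. **Check the control before troubleshooting.** When both halves are dark, establish that the dye works. The first thing to try for low labeling is then a change in LysoPC concentration or exposure, while watching cell shape.

10. **Set the routine.** Use direct staining if untreated ookinetes label. Otherwise, adopt the treatment that gives usable labeling with preserved shape, and report the fraction labeled in every run.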